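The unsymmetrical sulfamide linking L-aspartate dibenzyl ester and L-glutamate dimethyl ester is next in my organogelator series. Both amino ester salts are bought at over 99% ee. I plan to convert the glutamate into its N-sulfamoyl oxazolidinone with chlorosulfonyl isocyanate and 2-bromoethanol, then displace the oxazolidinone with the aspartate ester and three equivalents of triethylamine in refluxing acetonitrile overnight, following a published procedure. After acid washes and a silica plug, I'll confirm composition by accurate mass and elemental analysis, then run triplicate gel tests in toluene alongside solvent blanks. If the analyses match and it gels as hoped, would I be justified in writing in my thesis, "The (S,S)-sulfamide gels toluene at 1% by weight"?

The sentence claims that the material has the stated constitution, that it is the (S,S) isomer, and that it gels toluene at 1% by weight.

Triplicate tests with solvent blanks support the gelation claim for whatever is in the vial. Acid washes and silica should remove amines and salts, and substantial residues would disturb the elemental analysis. Cyclisation with loss of an alcohol would change the formula and also be detected. An equimolar mixture of the two symmetrical sulfamides would give the same elemental analysis, but would not supply the expected molecular ion.

The configuration, however, rests entirely on the starting materials, whose ee applies only before the reaction. No bond to either stereocentre needs to break, but each centre carries a hydrogen alpha to an ester and spends a night with excess triethylamine at about 82 °C. Aspartate esters are comparatively prone to base-catalysed racemisation, and the product is exposed as well. Deprotonation of the sulfamide NH may offer some protection, but triethylamine cannot be assumed to make that complete. Partial epimerisation is therefore a credible risk, and a published procedure does not establish retention for this pair.

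None of the planned checks would reveal it. The diastereomers have identical masses and elemental compositions, and a silica plug is unlikely to separate them. This matters because gelation depends on molecular packing: an epimer can suppress or promote fibre formation, so a mixture might gel when the pure (S,S) compound would not.

Inversion at either centre gives a diastereomer, and appreciable (R,R) product is implausible without those single inversions. A diastereomer ratio therefore suffices, provided the method demonstrably resolves the isomers.

The sentence is not yet justified by the planned evidence. Prepare a small reference sample from D-aspartate dibenzyl ester, use it to establish separation by HPLC or NMR, and measure the diastereomer ratio of the batch used for gelation. Write the sentence, with that ratio, once essentially a single diastereomer has been shown to gel.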